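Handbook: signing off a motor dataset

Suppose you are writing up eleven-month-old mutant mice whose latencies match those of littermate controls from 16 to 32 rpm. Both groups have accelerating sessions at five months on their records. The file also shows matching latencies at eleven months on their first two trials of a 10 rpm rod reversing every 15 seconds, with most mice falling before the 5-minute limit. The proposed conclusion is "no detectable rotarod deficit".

1. Identify what the conclusion rests on. Concern arises when experienced mice have passed only familiar kinds of rod running. Practised Pgc1α SINE knockouts, for example, equal their controls at all fixed speeds while remaining impaired on a reversing rod they have never met.

2. Look for a task that was both new and hard. The reversal trials in this file qualify. They were the animals' first, and the falls before the limit show that the task challenged them. Because they come from the same age as the fixed-speed data, both results describe the same stage of life. No further session is needed.

3. Run the usual genotype comparison for each protocol. Give group sizes, latency differences and confidence intervals, so that readers can see how large a deficit the data exclude.

4. Describe the five-month sessions and the order of the later tests. Readers need that training history to compare your animals with other cohorts.

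5. Approve the wording. These mutants match controls on an unfamiliar, demanding task as well as at fixed speeds, so report "no detectable rotarod deficit".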